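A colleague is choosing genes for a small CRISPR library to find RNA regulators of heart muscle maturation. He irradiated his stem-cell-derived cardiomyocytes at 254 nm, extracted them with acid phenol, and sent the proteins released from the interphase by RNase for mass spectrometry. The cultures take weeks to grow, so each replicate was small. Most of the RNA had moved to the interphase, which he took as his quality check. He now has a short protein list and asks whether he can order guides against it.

A transcript needs only a few crosslinked proteins to reach the interphase, so RNA recovery can be excellent while most of its binders are lost. His quality check therefore says little about protein yield. With small UV-treated samples, many real binders may go undetected, and the library would never test them. He should repeat the discovery step with mild formaldehyde, which captures much more protein.

1. Treat the cells with 0.1% formaldehyde in PBS at room temperature for 10 minutes. Stop the reaction with 125 mM glycine for 5 minutes.
2. Use 1 mL TRIzol, enough for about 50 million cells, and 200 µL chloroform. Centrifuge, save the interphase, and extract it twice more.
3. Precipitate it with methanol. Take it up in 100 µL of 100 mM triethylammonium bicarbonate containing 1 mM MgCl₂ and 1% SDS, and hold it at 95 °C for 20 minutes.
4. Once it is cool, digest at 37 °C with 2 µg RNase A/T1 for two hours and a further 2 µg overnight.
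5. Run a final separation and precipitate the freed proteins from the organic layer.

Before committing whole batches, he should blot matched fractions from formaldehyde, UV, uncrosslinked and no-RNase preparations. Recovery of hnRNP C and SRSF1 should require RNase, and neither histone H3 nor actin should come through. This also shows his own gain in yield. The check matters because the supporting evidence is a few markers in HEK293T cells, and it does not extend to stronger fixation.

In the analysis, he should discard glycoproteins and set the enrichment cutoff where the true-positive rate minus the false-positive rate on reference lists is greatest. A severe cutoff against uncrosslinked cells would lose proteins with RNA recognition motifs, which can be recovered without crosslinking.

He can then order guides. Some hits may be indirect partners, so those that matter in the screen need UV confirmation before he calls them direct binders.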